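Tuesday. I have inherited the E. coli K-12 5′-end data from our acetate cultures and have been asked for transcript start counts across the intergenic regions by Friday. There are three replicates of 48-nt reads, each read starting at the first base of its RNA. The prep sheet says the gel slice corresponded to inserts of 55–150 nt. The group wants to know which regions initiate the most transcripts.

I am tempted to align straight away, but that slice proves little about the shortest inserts. Half my reads could end in adapter and drop out of an end-to-end alignment. So I'll plot adapter start positions first, trim only 3′ ends, and map everything. Leftovers get exact prefix matching, one base shorter each pass, down to about 15 nt. I'll label an insert short only if I see adapter after it. Then I'll split each region's stranded 5′ counts by insert length, since the regions leading in short inserts may have hardly any full-length reads.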